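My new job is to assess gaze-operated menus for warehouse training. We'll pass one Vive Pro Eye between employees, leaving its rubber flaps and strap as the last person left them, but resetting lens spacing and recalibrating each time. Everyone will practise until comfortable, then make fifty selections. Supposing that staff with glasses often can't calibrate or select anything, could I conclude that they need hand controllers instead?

Inexperience with VR would be most people's first objection, but everyone gets practice before being scored.

I'm more bothered by the handover, where a movable piece of the device is left to settle differently on each person. If such a piece lies near a light source, whatever the person is wearing can drag it across the beam. A test meant to show who can use the device then partly shows how it was put on.

Here glasses would be dragging the flaps, so I'd probably underestimate how many employees can use gaze control, and recommend controllers for people who don't need them. That result alone wouldn't justify the conclusion.

The Vive's flaps can get pinned to its lenses by spectacle frames, masking the infrared illuminators while the menu remains perfectly visible. Keeping them folded down, with the headset warmed to limit fog, generally allows calibration, although the evidence is informal. So I'll warm it before the first employee, turn the flaps down at each handover, and confirm that the frames haven't flipped them back. Anyone who fails gets a flap and fog check and a refit, then a try with their own contacts if they have them. Since glasses still cost accuracy and precision, I'll size the buttons from wearers' data before deciding who needs a controller.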